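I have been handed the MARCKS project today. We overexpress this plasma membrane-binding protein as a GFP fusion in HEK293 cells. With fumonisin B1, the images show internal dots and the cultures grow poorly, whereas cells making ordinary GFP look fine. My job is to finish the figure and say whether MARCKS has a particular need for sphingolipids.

Ordinary GFP never goes to the membrane, so it can't settle this. In yeast, blocking sphingolipid synthesis makes even harmless membrane-anchored GFP punctate and sometimes toxic, while soluble GFP is spared. I don't know whether human cells do likewise, so I'll check.

I'll express GFP with an H-Ras membrane anchor at comparable abundance, confirm that it sits harmlessly at the surface, and treat it identically. Then I'll compare dots and, separately, treated-to-untreated growth ratios. If the two proteins match, I'll report a general defect. Only a stronger MARCKS response would suggest specificity.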